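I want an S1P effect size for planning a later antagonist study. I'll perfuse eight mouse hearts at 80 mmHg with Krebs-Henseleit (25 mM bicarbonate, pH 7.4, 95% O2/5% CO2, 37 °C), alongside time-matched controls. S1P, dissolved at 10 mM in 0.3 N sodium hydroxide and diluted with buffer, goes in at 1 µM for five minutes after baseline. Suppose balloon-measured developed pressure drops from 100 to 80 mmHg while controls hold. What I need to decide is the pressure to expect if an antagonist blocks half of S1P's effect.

Expect a developed pressure of about 90 mmHg with S1P plus the antagonist. S1P lowers pressure by 20 mmHg, from 100 to 80, and the controls show no decline to subtract. Blocking half of that effect leaves a 10 mmHg fall, or 90% of baseline.

The sodium hydroxide deserves a quick calculation, because pH affects both contraction and coronary tone, and any part of the fall caused by the solvent would not respond to an antagonist. Going from 10 mM to 1 µM is a 10,000-fold dilution, so 0.3 N hydroxide becomes 30 µM added base. The buffer contains 25 mM bicarbonate and roughly 1.2 mM dissolved CO2. Even without gas exchange, that addition would raise the pH by only about 0.01 unit, and continued gassing makes the shift smaller still. This is far too little to explain a 20% loss of pressure. Mild alkalinity also tends to strengthen contraction. The full 20 mmHg can reasonably be assigned to S1P.

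For the later study, the difference to detect is therefore 10 mmHg, between about 80 mmHg with S1P alone and about 90 mmHg with S1P plus antagonist. Use the standard deviation of the baseline-to-treatment changes in these eight hearts to calculate the group size, and keep the same S1P concentration, five-minute exposure and measurement time. If baselines vary between hearts, express the same prediction as a 10% fall compared with a 20% fall.

The planning value is 90 mmHg, representing 10 mmHg of protection.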